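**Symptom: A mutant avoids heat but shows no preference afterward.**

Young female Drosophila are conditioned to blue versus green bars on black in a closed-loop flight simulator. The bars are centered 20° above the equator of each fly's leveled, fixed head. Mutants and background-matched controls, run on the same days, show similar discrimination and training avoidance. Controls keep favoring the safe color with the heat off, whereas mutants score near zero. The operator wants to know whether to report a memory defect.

**Action:** Compare the genotypes directly on their heat-off scores, keeping the display as it is. Calculate (safe time − punished time)/total time for each fly. Apply your usual two-group test, such as Mann-Whitney, and report the difference with a confidence interval. Treat each fly as one observation, and balance which color is punished within each genotype.

**Reason:** A display can make normal flies appear forgetful when patterns on black fall at or below the eye's equator. This happens when the patterns are mounted low or the head is pitched upward, and it can spare both discrimination and heat avoidance. Here the bars are already 20° above the equator with the head level, and the controls remember them. That cause is absent, so there is no need to move the bars or run an elevation series.

**Interpretation:** If the difference holds, report impaired color memory in this assay. Similar discrimination and avoidance argue against a gross visual or heat-sensing defect. Continue with the usual genetic confirmation, such as a rescue or an independent allele.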